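How can a cell be making something and show no trace of it? Give trypanosome parasites acetate tagged with heavy carbon, and their fatty acids look untagged even though the acetate is going in. The new molecules are probably lost in a large stock, some of it scavenged from serum. Measure a mixture whole, and its inert portion can hide its active one.

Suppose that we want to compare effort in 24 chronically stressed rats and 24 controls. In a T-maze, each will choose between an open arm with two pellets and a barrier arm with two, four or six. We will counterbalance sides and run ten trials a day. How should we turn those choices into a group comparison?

A group of rats may be a mixture too. Animals that weigh the pellets correspond to the new molecules, and any that climb every time correspond to the old stock. But habitual climbers also raise the average. With more of them in the stressed group, stress could seem to promote effort for two pellets and leave effort for six intact.

In human grip tasks, people who always choose hard can be about three times as common among patients, masking a high-reward deficit in the others. Even there the literature is mixed, so in rats treat it as a suspicion to test. Draw each animal's curve, count the invariable climbers in each group, and compare the counts with Fisher's exact test. Then fit your mixed model twice, with and without them, having named the primary version beforehand. Dropping animals for their choices shifts the mean by itself, so report both fits alongside the counts.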